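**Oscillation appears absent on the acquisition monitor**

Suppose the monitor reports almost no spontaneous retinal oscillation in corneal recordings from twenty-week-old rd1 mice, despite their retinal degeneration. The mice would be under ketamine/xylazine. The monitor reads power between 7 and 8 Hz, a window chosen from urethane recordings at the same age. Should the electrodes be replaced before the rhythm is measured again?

The window is set for the wrong anaesthetic. Adult rd1 mice have a corneal peak near 7-8 Hz, about 1 Hz wide, under urethane. With ketamine/xylazine it lies at roughly 10-15 Hz and spans about 5 Hz, so even good electrodes will give a low reading in this window. Which version is more like the unanaesthetised rhythm is uncertain. Leave the electrodes in place and record unfiltered traces in darkness under your ketamine/xylazine protocol. Average the spectra of five-second epochs, then reset the window to cover the peaks in your twenty-week-old mice.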